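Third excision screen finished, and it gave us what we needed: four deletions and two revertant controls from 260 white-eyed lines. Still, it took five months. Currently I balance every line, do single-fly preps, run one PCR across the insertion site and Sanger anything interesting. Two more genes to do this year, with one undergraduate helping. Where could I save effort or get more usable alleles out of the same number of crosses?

For the next two genes I'd switch to CRISPR deletions. Put two guides flanking the coding region into pCFD4 or pCFD5, have about 200 nos-Cas9 embryos injected commercially, and screen five to ten progeny per fertile founder. Sequence the target sites in the injection stock first. Expect two to three months, and keep alleles from separate founders.

If you stay with excisions:

1. Screen before balancing. Mate each white-eyed male to balancer females for three or four days, then prep him and keep only the useful vials. This is your biggest saving.
2. Catch the deletions one PCR misses. Losing a primer site leaves only the homolog's normal band, so add primers 2 to 3 kb out on each side. Short deletion products amplify preferentially, so you can pool about five preps.
3. Mobilize in a mus309 (Blm) mutant background, which gives more and larger deletions. Building the stocks takes a few generations and fertility is lower, so it pays best when you need to delete several kilobases.
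4. Use many single dysgenic males and take only one or two sons from each, since brothers can carry the same event.

Your undergraduate can run preps and gels for both genes in parallel. Check FlyBase first, though, because an existing null or CRIMIC line could save a whole screen.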